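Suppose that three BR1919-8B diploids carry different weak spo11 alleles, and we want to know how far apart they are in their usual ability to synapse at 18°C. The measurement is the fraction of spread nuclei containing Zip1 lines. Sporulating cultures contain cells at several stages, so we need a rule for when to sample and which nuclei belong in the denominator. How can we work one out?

Keep NDT80 intact, and select prophase nuclei by Red1 staining. A spread records the synapsis achieved before harvest. Holding ndt80 cells for 48 hours therefore measures normal synapsis plus whatever arrest adds. For some severe alleles, that addition turns rare partial synapsis into some synapsis in nearly every prophase nucleus; for others, experience shows little gain. Unequal additions do not cancel, so gaps shift and ranks could swap. This argues for rough staging by marker, though no direct comparison shows that it ranks better. Harvest at 30 hours, near peak synapsis, and score at least 100 Red1-positive nuclei per strain.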